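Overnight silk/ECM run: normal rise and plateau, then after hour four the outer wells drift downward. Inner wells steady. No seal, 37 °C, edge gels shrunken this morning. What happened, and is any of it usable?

The outer wells almost certainly dried out. An unsealed plate at 37 °C loses water fastest around the edge, and as the gels shrink, their height and position in the light path change, which shifts the signal. The steady inner wells argue against bleaching, lamp drift or a chemistry problem.

The inner wells are usable, though check the second row in for slight drift. The outer wells should be fine for rise time and plateau, provided they levelled off well before hour four and overlay inner replicates up to then. Cut all wells at the same time, say three hours, and record why. Don't try to correct the late drift or use the shrunken gels for mechanics or swelling. If any condition sat only on the edge, repeat it, since you can't separate treatment from position.

Next time, use an optical seal, keep samples in the inner 60 wells, and fill the perimeter with about 200 µL of water or PBS. Check that the film passes your excitation wavelength, as some block UV. To limit fogging, set the top heater a degree or two warmer if the reader allows, or read from below in a UV-transparent plate.

If you only need the kinetics, simply stop an hour after the plateau.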